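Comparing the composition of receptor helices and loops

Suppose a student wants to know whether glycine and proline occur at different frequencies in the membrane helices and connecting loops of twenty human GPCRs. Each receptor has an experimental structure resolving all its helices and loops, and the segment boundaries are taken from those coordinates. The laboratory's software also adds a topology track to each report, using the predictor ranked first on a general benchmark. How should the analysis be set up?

Leave the software's predictor as it is, and calculate composition from the structural boundaries.

The choice of predictor matters when its output decides which residues belong to which helix. A good general score can conceal poor accuracy within a family, and in some hands well-ranked tools give the wrong helix count for around half of a set of human GPCRs. Performance also varies from laboratory to laboratory. Anyone working from sequence alone should therefore prefer curated annotation or a consensus constrained by experiments, and should test several predictors locally on well-characterized relatives before depending on one.

In this project, every boundary comes from a structure. The predictor could draw six helices for a receptor without moving one residue between the student's categories, so evaluating alternatives would leave the answer unchanged. The ordinary procedure applies.

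1. Record the structure and chain used for each receptor.

2. Align that chain with the natural human sequence. Exclude tags and fusion partners, and count the natural residue wherever the construct carries an engineered substitution.

3. Label each residue as membrane helix, connecting loop or terminal region, applying the same structural definition throughout. Set the terminal regions aside.

4. For each receptor, divide the number of glycines in helices by the total number of helix residues. Repeat for loops, and then do both calculations for proline.

5. Subtract the loop frequency from the helix frequency within each receptor. This keeps the comparison paired and prevents receptors with very long loops from dominating it.

6. Plot the differences and summarize them by subfamily, since close relatives are not independent observations.

The student should name the structures as the source of the boundaries and run all twenty receptors with the existing settings.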